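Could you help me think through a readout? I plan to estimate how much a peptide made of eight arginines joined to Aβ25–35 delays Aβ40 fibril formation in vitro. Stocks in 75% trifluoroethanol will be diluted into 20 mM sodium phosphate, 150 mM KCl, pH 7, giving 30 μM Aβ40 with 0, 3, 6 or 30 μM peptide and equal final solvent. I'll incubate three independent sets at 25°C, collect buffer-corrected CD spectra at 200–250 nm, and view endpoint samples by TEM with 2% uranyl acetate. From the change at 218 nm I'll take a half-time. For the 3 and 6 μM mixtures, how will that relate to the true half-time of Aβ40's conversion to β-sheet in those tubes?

Aβ25–35 can form β-sheet itself, and CD sums all the backbone in the cuvette, so the inhibitor could contribute at 218 nm. However, 3 and 6 μM of a 19-residue peptide supply only 57 and 114 μM residues, against 1,200 μM from Aβ40. Even complete conversion would give roughly 5% and 9% of the total change, and the charged arginine tail makes that unlikely. At worst, your apparent midpoint would fall at about 45% or 55% Aβ40 conversion, a small time shift on a steep sigmoidal curve.

The half-times at 3 and 6 μM should therefore closely track Aβ40's true half-times, and you can compare them directly with the inhibitor-free sample to estimate the delay.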